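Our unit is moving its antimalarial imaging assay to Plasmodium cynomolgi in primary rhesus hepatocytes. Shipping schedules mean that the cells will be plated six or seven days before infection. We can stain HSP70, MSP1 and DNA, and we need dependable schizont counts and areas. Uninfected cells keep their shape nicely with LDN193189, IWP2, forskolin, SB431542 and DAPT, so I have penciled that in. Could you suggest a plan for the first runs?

Use those runs to choose additives one at a time, judged by the parasites. For P. falciparum in human hepatocytes, your proposed mixture offers no gain over B27 medium and probably gives fewer, smaller schizonts, despite preserving differentiation and containing three individually helpful compounds. The evidence is limited and the cause unresolved, so check what carries over to your species.

1. Make serum-free Williams' E plus B27 your reference. In human cells, it delays the loss of permissiveness by about a week, whereas simply omitting serum does little.

2. Set up separate arms with 0.5 µM IWP2, 10 µM SB431542 and 5 µM DAPT. In falciparum, these mainly favor size and maturation, counts and MSP1, and counts and size, respectively. Forskolin and LDN193189 have no clear benefit there and are lower priorities. Include your full mixture, and match solvent, donor and sporozoite batch throughout.

3. Begin treatment the day after plating, replace the medium daily, and restore treatment after the three-hour inoculation. Do not switch back to conventional serum medium, which can cancel the benefit of IWP2.

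4. Image on days five and seven, since day three is probably too early to separate sizes. Record counts, HSP70 area, DAPI and MSP1 individually. Tally hypnozoites separately so that they are not read as stunted schizonts, and count host nuclei to detect cell loss.

5. Aim for about 100 schizonts per well, and compare medians across at least three independent experiments.

6. If IWP2 helps, probe Wnt dependence with 3 µM CHIR99021. Smaller day-five schizonts at unchanged counts would fit that explanation, although direct effects on the parasite would remain possible.

7. Adopt a mixture only when it beats both the reference and its best single ingredient. This rule matters most, and it applies even to a pair of winners, because their separate benefits do not tell you what they will do together.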